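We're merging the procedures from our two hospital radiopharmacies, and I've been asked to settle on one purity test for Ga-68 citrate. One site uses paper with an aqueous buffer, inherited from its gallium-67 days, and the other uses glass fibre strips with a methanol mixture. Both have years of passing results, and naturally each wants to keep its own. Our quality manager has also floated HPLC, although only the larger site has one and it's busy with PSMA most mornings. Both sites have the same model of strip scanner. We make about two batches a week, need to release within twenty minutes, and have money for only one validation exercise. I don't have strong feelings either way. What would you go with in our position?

I'd go with the glass fibre method, assuming it is iTLC-SG with something like 9:1 methanol and glacial acetic acid. It develops quickly and suits both scanners. If the paper method uses acetate, free gallium can split into two peaks, with the faster hiding under the product and inflating purity. That doesn't happen in every lab, but years of passes don't show that either test can fail a bad batch.

Before spending the validation money, give both methods an afternoon's challenge. Run good product, a citrate-free preparation at matching pH, and acidic eluate. The latter two should leave almost nothing in the product region. If only paper separates them, and it meets your deadline, choose paper. Agreeing on that rule beforehand should also settle the argument. If neither does, try aqueous acetate on iTLC-SG, where free gallium should stay near the origin.

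Then validate one protocol across both sites, covering specificity, recovery around your limit, precision, quantitation limit and scanner linearity. Start with a 2 µL spot, an 8 cm run, fresh solvent and fixed integration regions, and time it from sampling to signature. For recovery, apply impurity and product separately, checking that they don't react on the strip, because excess citrate can complex a spike in the vial.

I'd keep HPLC for investigations. The smaller site couldn't release with it, this labile complex can change on the column, and retained colloid goes uncounted.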